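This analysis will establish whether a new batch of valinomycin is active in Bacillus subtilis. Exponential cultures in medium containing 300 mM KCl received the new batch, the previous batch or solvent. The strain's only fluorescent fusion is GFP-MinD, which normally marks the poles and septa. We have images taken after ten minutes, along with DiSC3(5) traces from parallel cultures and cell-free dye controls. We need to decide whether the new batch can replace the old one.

Score each intact cell for loss of polar and septal fluorescence, and read that loss as depolarization when DiSC3(5) agrees. Expecting delocalization to mean release can mislead with MurG, which stays on the membrane as its fluid domains cluster, so that the remaining small foci need separate scoring. Our reporter is MinD, which itself needs the potential to bind properly, and the usual reading therefore holds. Compare the fraction of delocalized cells across the three treatments. Accept the new batch if it matches the old one in both assays and differs clearly from solvent.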